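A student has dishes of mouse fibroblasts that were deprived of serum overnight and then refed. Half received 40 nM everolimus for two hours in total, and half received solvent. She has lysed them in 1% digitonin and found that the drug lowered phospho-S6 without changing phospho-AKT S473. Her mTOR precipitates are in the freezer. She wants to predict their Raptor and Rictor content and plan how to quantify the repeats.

Start with what produces a band. Within the linear range, partner intensity is P = a × M × f × s. Here a is detection efficiency, M is captured mTOR, f is the fraction bound to that partner in the cell, and s is the fraction of those associations surviving extraction and washing.

The mTOR band is T = b × M, where b is its detection efficiency. Dividing P by T removes capture yield. Dividing by vehicle on the same blot removes a and b:

R = (P/T with drug) / (P/T with vehicle) = (f × s with drug) / (f × s with vehicle).

Phospho-AKT depends on kinase activity, phosphatases and feedback, and contains no information about s. Steady phospho-AKT therefore cannot establish that R equals one for Rictor.

The algebra allows divergence, and drug behavior supplies its direction. Everolimus, which recruits FKBP12, can lower recovery of both partners within two hours while sparing phospho-AKT. She should predict R below one for both Rictor and Raptor. ATP-competitive inhibitors can instead suppress phospho-AKT while leaving R near one.

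The procedure follows from this reasoning.

1. Prepare starved, refed vehicle and refed drug samples. Refeeding raises Rictor recovery by roughly 30%, so the starved baseline helps separate a blocked rise from a loss.
2. Starve for twelve hours, adding drug for the last hour and throughout one hour of refeeding. Associations can change more slowly than phosphorylation.
3. Measure both partners, precipitated mTOR, phospho-S6 and phospho-AKT from the same lysates.
4. Calculate R in four or more matched biological replicates, since modest changes escape single blots.
5. Confirm with a reciprocal precipitation. Add an ATP-competitive inhibitor at its lowest effective dose to test whether kinase inhibition alone explains the loss.

Because R combines f and s, it measures recoverable association and cannot prove dissociation inside cells. The prediction rests mainly on one cell line and detergent and needs retesting elsewhere.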